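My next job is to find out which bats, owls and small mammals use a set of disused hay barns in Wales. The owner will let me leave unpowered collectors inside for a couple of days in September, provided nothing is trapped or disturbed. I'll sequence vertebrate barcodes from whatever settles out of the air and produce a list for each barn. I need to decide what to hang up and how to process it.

Most people would reach for something sticky, such as paraffin gauze. I won't start there. For two winter days in a Queensland urban wetland, plain dry cotton with DNeasy Blood & Tissue finds about twice as many taxa as smaller, differently mounted paraffin gauze at its best, which means with Zymo Quick-DNA. Using Zymo for both nearly levels them, so I need the right kit as well as the right gauze. Paraffin could be hampering extraction or PCR, but area and mounting could also account for it.

I'll hang sterile 7.5 × 7.5 cm cotton on steel rings for two days, aiming for fifteen per barn because twelve may well leave taxa uncollected. Each gauze gets extracted whole. I'll amplify with Mamm02 plus human blocker and separately with V12S-U, since skipping either could cost a third of my list.

That ranking isn't established inside Welsh barns in autumn, so the first barn gets both workflows side by side. Unless paraffin finds more wildlife there, the rest get cotton and Blood & Tissue.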